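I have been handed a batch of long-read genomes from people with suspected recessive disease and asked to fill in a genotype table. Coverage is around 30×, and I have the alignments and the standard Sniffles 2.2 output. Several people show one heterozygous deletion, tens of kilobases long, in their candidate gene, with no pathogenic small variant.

I'll write "undetermined" for now, because Sniffles can get one deletion right and drop a larger one on the opposite allele. First I'll plot depth across each gene plus a few megabases either side, reading copy number as twice local depth over diploid baseline. Then I'll rerun with `--long-del-coverage 1.5 --long-dup-coverage 1.1`, checking additions against depth and junctions. That may bring back a deletion, but large gains can stay absent even after realignment, so I'll rely on the plots for those. Nobody becomes a carrier in my table until both checks are clear.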